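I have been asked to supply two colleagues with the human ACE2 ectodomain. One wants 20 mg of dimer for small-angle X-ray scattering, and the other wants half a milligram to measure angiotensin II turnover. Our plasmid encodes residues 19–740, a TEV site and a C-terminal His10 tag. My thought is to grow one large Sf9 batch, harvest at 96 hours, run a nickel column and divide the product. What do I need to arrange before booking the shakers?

A poor nickel yield from this construct can hide perfectly good secretion, because the ectodomain removes its own C-terminal His tag during culture. ACE2 is a zinc carboxypeptidase, and by harvest much of it has nothing left to bind the resin with. An anti-His blot would be faint too, so I could easily mistake my single batch for failed expression. I need two different preparations.

The scattering sample needs no activity, so I will introduce T371W. This obstructs the substrate pocket and preserves the tag, and the protein remains a dimer. I will grow it without EDTA, harvest at 96 hours and purify on nickel. At about 10 mg/L, three liters leaves room for losses during gel filtration. I must not add EDTA as extra insurance, because it drags even the mutant down to 1 mg/L or less.

The mutant retains a little activity, but turnover measurements need wild type. For that batch I will do the following:

1. I will add 1 mM EDTA at baculovirus infection, so that the tag is protected throughout production.
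2. I will harvest at 96 hours and purify on EDTA-resistant nickel resin, since EDTA strips the ordinary kind.
3. I will keep the purified protein in 100 µM EDTA.
4. I will tell my colleague to dilute the EDTA to 1 µM and incubate with 10 µM zinc chloride for 30 minutes at room temperature before assaying.

That route gives at most about 1 mg/L, so even half a milligram justifies two liters.

If either yield disappoints, I will blot the supernatant and flow-through with anti-His and a catalytic-domain antibody, beside purified T371W. Little ACE2 in untreated supernatant sends me to expression troubleshooting. Tagged ACE2 in the flow-through sends me to the resin, pH and medium.

I am booking three liters for T371W without EDTA and two for wild type with it.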